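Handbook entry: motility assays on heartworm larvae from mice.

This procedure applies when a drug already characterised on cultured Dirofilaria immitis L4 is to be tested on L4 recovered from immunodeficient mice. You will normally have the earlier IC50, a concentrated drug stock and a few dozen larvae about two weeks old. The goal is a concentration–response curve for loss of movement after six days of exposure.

1. **Set the ceiling at 300–1,000 times the cultured IC50, as solubility allows.** This choice matters most. Host-reared larvae can be so much less sensitive that the old series leaves them all moving. For moxidectin, expect a midpoint of tens of micromolar rather than about 0.3 µM.
2. **Place most larvae at high doses.** They are scarce, and low doses will tell you little. For moxidectin, use vehicle, one anchor at 0.3 µM, and then 3, 10, 30, 60 and 100 µM. Include 200–300 µM only if it remains dissolved.
3. **Inspect the strongest dilutions in complete medium before recovery day.** Precipitated drug does not deliver the intended exposure. Moxidectin dissolves poorly, so record concentrations as nominal.
4. **Match the vehicle to the highest solvent level.** Otherwise, solvent injury could pass for drug activity.
5. **Include cultured larvae of the same age and isolate, and record length and moulting.** Expect them to be about half as long, often with incomplete moults. Feeder cells sustain movement without normal development, and the resulting frailty is the likely, though unproven, cause of their sensitivity.
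6. **Fit the day-six counts.** Use percentage immotile = bottom + (top − bottom) × C/(IC50 + C), with C as concentration and bottom and top as the response limits.
7. **Compare the fit with the raw responses.** Software can return a midpoint that the data never reached. Require observations above and below 50%, and write "greater than the highest usable dose" when all fall below. Mark curves lacking an upper plateau as approximate.
8. **Interpret cautiously.** Weak paralysis alone shows neither resistance nor failure in animals. The evidence for the shift covers few drugs and few larvae, so measure it afresh for each drug, species, stage or endpoint.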